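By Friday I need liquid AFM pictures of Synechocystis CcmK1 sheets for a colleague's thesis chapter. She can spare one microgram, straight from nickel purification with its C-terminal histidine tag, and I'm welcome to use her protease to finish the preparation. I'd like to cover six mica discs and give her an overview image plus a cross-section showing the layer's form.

The protease can stay in the freezer. Cleaved CcmK1 needs magnesium and about eightfold more material, which would overrun my microgram, and it forms flat sheets where tagged protein forms dished mosaics. I can't call either native, since mica contact could be flattening one or the tag helping to bend the other. Each disc gets 80 ng of tagged protein in 2 μL of 10 mM phosphate, 300 mM NaCl, pH 6.5, without magnesium. I'll scan after 25 minutes and name the tag and support in her caption.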